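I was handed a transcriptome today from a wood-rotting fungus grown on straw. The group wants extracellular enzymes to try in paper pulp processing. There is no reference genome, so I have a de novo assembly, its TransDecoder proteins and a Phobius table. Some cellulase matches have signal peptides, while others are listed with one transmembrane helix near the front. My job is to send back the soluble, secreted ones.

I shouldn't drop those apparent membrane cellulases yet. TransDecoder may have started them too early, and a signal peptide with extra residues ahead of it can look like a transmembrane helix to Phobius. I'll find the closest methionine upstream of each helix, delete everything before it and rerun Phobius. Those that gain a signal peptide and have no remaining helix will join my list, flagged as trimmed. Since a real anchor could also pass after trimming, I'll check that related enzymes begin near the new start.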